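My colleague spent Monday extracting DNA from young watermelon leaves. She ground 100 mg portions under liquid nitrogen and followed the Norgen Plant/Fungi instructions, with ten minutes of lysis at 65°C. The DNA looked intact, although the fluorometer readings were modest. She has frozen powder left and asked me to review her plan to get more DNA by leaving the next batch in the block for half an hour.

Lyse at room temperature, about 25°C, for ten minutes, inverting two or three times and leaving everything else unchanged. With this CTAB kit, heating can lower recovery from young eudicot crop leaves, perhaps by dissolving contaminants that hamper silica binding, so extra heating is a poor bet. Expect roughly half again as much watermelon DNA, probably with better A260/A230. The evidence is limited, so confirm by fluorometry on equal portions of the leftover powder, lysed warm and unheated. Keep 65°C for grasses and SDS-based kits.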